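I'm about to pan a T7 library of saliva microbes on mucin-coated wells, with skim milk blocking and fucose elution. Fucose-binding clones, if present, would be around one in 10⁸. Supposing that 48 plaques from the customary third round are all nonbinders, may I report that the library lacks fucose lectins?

You would be declaring absence from one observation, timed by habit. Effects that build slowly fail such tests even when real. In cultured neurons, depleting the protein DPP6 can look ineffective early but clearly alters conductance after two weeks, probably as the cells mature.

Round three is your immature culture. It would almost certainly look negative with or without those lectins, so the report would be unsupported.

Net enrichment here can be only about 15-fold per round, for all the multivalent display and sugar elution, probably because binding is weak and recombinants grow slowly. Your clone would be one in 30,000, and needs six or more rounds to reach 10%. Continue to eight, storing every pool, and run a known binder at the same rarity alongside. If only that control emerges, report that no lectins were recovered under these conditions.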